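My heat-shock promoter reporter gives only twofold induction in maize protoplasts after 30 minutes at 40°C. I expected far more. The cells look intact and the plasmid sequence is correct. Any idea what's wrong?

My best bet, if this is firefly luciferase assayed straight after the shock, is that you're inactivating the reporter. Firefly is very unstable at 40°C, and new transcripts also need time to be translated. Return the cells to about 25°C and sample after zero, one, two, four and six hours. Recovery helps with GUS and fluorescent reporters too.

The next possibility is a high baseline, since isolation and transfection can activate stress promoters. Unheated cells reading far above a promoterless control would suggest this. Rest them in the dark at 23 to 25°C and try less reporter DNA. A longer rest lets stress subside, but may also let reporter accumulate and mask induction. Either could dominate in maize, so compare about six hours with overnight and keep whichever best separates heated from unheated cells.

Finally, the shock may be too mild, especially in an air incubator, where liquid warms slowly. Use small volumes in a water bath, check a dummy tube, and compare 40 and 42°C.

You can separate these in one run by including a constitutive version of the same reporter, heated and unheated. If its signal collapses after heating, the reporter is being damaged. Look at raw counts as well as ratios, because heat can affect your normaliser too.

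If induction stays low, measure endogenous HSP70 and reporter transcripts by RT-qPCR just after heating, with DNase treatment to remove plasmid. Strong induction of HSP70 alone points to your promoter fragment lacking necessary elements.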